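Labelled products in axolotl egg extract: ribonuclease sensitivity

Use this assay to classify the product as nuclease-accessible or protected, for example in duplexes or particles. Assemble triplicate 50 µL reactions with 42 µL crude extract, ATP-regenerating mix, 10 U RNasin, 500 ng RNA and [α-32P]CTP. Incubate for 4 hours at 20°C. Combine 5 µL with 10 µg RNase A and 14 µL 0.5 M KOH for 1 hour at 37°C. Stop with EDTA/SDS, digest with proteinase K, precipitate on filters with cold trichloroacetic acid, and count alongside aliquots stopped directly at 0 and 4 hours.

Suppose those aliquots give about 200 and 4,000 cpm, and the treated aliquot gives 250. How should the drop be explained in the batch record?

Let's follow a labelled molecule. After four hours it is acid-precipitable, contributing to about 3,800 cpm above background. We then move it into roughly 20 µL containing 14 µL of 0.5 M KOH. It now sits in about 0.35 M hydroxide, above pH 13, far beyond what the extract can buffer.

Almost immediately, duplexes melt, particles fall apart and RNase A stops working. Over the hour at 37°C, the RNA's own 2′ hydroxyls attack its backbone, leaving fragments too short to precipitate. We would lose the counts whether or not the molecule had been protected, and with no enzyme added.

Could the extract's own nucleases destroy it during that warm hour? At neutral pH they might, but here they are inactivated too, so their contribution should be negligible.

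We should record that about 99% of the net signal was lost through alkaline hydrolysis, consistent with label in RNA, and that ribonuclease accessibility was not determined. To classify the product, we repeat with neutral buffer replacing KOH, including about 0.3 M NaCl so that RNase A spares duplexes, alongside a matched hour at 37°C without enzyme.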